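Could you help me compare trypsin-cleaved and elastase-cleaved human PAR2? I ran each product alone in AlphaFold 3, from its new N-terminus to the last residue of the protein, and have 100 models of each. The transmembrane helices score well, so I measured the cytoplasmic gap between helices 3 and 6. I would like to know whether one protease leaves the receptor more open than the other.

Predict both forms again without the C-terminal tail before interpreting those gaps. AlphaFold 3 can insert this disordered tail into the G protein cavity, where it may prop the helices apart even at low confidence. Deleting its coordinates afterward leaves that bias intact.

Count the existing models with inserted tails. Then end both inputs at the same residue just after helix 8, generate 100 models each, and remeasure. Opening that disappears implicates the tail. A difference between the shortened forms suggests a protease effect to test in signaling assays.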